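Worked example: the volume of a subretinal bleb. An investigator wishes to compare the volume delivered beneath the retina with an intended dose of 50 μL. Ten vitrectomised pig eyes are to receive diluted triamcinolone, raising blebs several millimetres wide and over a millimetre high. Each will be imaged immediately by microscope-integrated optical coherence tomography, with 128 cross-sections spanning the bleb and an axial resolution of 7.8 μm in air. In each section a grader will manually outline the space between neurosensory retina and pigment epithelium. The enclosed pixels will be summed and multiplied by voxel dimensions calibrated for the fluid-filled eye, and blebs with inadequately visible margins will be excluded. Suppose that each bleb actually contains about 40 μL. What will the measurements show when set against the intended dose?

Let's sketch a 40 μL bleb as a dome roughly 8 mm across and 1.5 mm high, and ask what could shift its measured volume by the 10 μL separating it from the intended dose.

We can take resolution and sampling first. An axial resolution of 7.8 μm in air becomes about 6 μm in fluid. Over a footprint of roughly 50 mm², misplacing a boundary by that much everywhere changes the volume by only 0.3 μL. We would need a consistent error of about 200 μm to gain or lose 10 μL. The 128 sections are less than about 0.1 mm apart, which is ample for a smooth dome.

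Next we check the scale. OCT measures optical path, so an air-based depth scale would inflate the volume by about a third, turning 40 μL into roughly 53 and hiding the shortfall. Here, however, the voxels are calibrated for the fluid-filled eye, so that factor is already accounted for. Residual magnification and refraction errors should be on the order of several percent.

Finally, we ask whether the triamcinolone could hide the floor. Its particles scatter light and can shadow the pigment epithelium, but the suspension is diluted, the floor is smooth enough to follow across small gaps, and poorly seen blebs are excluded. Exclusion could skew the average if it removed mainly large blebs, but ours all hold about the same volume, so it would chiefly cost us a few eyes.

We should therefore measure close to 40 μL per bleb, give or take a few microlitres as a rough estimate. That is about 80% of the intended dose, and the shortfall of around 10 μL will be real, although the images alone won't tell us where the missing fluid went.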